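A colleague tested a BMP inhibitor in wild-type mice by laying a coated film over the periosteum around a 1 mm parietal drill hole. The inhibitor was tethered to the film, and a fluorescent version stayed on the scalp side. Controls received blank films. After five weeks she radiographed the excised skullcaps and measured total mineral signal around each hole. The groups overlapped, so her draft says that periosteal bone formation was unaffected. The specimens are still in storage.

Roughly 60% of repair bone in these defects grows on the dural side, away from this film. A radiograph superimposes that bone and the old skull on the thin treated layer, so even severe periosteal suppression could go unseen. She should cut central sagittal sections, locate the cement line, and trace outer, edge and dural new bone separately. Treatment should be tested on per-mouse outer areas, where the inhibitor was present, with dural areas as an internal comparison. Until then, her conclusion is unsupported.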